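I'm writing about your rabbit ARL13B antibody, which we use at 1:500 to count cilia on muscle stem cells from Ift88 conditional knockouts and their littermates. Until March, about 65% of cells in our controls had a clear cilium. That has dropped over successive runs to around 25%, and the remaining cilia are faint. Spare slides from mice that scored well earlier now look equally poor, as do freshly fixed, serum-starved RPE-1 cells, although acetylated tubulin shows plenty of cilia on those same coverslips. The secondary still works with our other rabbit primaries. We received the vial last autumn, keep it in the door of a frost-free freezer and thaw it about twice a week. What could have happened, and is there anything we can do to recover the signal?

The antibody has most likely lost activity through repeated freezing and thawing. Twice-weekly use since autumn adds up to dozens of cycles, and the door of a frost-free freezer adds further temperature swings. Your checks support this: the RPE-1 cells have cilia, the secondary works, and both old and fresh samples stain poorly.

Unfortunately, that damage cannot be reversed, so the dependable fix is a new vial. In the meantime, spin the old one at about 12,000 g for 10 minutes at 4°C to remove aggregates, and try the supernatant at 1:100 and 1:250 overnight at 4°C. This may give usable pictures, but I would not rely on it for counts. Acetylated tubulin with a basal body marker such as pericentrin is a better stopgap.

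When the replacement arrives, compare both vials at 1:500 on serum-starved RPE-1 coverslips from one batch, co-staining for acetylated tubulin. Bright cilia with only the new vial would confirm the diagnosis. If both are weak, make fresh fixative and permeabilization buffer, then send us the lot numbers, protocol and images if the problem persists.

Divide the new stock into aliquots of at least 10 µl and store them at the datasheet temperature, usually -20°C, at the back of a manual-defrost freezer. Keep each thawed aliquot at 4°C and use it within a couple of weeks. Including an RPE-1 coverslip in every run will reveal any future decline early.

Please also treat counts collected since March as unreliable, including those from knockouts. Weak staining misses real cilia, which can both shrink the difference between genotypes and make deletion look more complete than it is. Restain spare slides from both groups together, along with one from a mouse that previously scored well. If that returns to about 65%, you can resume counting with confidence.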